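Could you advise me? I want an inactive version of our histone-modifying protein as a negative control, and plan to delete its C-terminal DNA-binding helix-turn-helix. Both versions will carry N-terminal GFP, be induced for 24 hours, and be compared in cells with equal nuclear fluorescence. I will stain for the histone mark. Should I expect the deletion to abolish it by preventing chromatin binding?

Poor expression or nuclear import would be most people's worry, but matching nuclear fluorescence covers that. My concern is that you are stacking a mutation on a bulky label, which can obstruct a surface while shining normally. Plant microscopists meet this when swapped fluorescent fragments still glow but miss a whole compartment, possibly because one masks an address signal.

Your mark may well disappear, but that wouldn't show that the domain is required. The same GFP can leave intact protein working and disable the truncation, probably by blocking another DNA-binding surface. Your supposedly inactive mutant might work perfectly well without it.

Compare both versions with GFP at the C-terminus too, or untagged and detected by antibody. Since the mark reports enzyme activity, test binding directly with purified untagged proteins on 20, 40 and 60 bp duplexes, as either tagging or length can reverse the outcome. Treat the deletion as a nonbinding control only if it fails across those conditions.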